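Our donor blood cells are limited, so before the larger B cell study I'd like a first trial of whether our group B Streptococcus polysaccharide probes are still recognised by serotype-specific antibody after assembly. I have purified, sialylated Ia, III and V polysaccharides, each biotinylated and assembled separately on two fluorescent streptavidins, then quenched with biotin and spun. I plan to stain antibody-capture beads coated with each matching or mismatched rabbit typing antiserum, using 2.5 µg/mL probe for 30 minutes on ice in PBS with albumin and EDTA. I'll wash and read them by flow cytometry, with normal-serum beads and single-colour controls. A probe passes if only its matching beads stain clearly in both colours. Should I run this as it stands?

Let's think about what each ingredient could do besides its job. Biotinylation could alter the sugars, including the sialic acid, and streptavidin could hide epitopes, but lost recognition is exactly what you're testing. Streptavidin or its dye could also stick to beads or rabbit proteins. That would show on the mismatched and normal-serum beads, and a dye-specific signal would fail your two-colour rule.

Could the colours exchange? You've assembled them separately and blocked the spare sites with biotin, and dissociation over 30 minutes on ice should be negligible. That also deals with any biotin carried in by the albumin or serum. Spinning removes large aggregates, and the single-colour controls cover spillover. EDTA strips divalent cations, but antibody capture and streptavidin binding don't need them, and I see no particular reason for these epitopes to need them either.

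Now, the antisera bring plenty of irrelevant IgG, which will occupy much of each bead. Still, even one percent specific antibody on a bead holding a hundred thousand molecules gives about a thousand capture molecules, and a repeating polysaccharide can bind several at once. With a bright, multivalent probe, I'd expect that to be visible. If it isn't, you get a failure to investigate, with no donor cells lost. The sera might also cross-react, since these capsules share structural features, but your mismatched beads would expose that.

What could pass unnoticed? Polyclonal serum might still recognise a probe that has lost some epitopes, so a pass won't guarantee that every human B cell clone can bind it. But you're asking whether serotype-specific recognition survives assembly, and matching-only staining in both colours answers that.

Yes, I'd run it as it stands.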